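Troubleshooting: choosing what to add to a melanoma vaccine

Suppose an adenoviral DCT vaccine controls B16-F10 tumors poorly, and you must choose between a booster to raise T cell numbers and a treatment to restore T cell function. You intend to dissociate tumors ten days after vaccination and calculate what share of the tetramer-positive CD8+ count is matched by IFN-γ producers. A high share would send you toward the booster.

Do not choose from that ratio. In these tumors, tetramer finds fewer DCT-specific cells than IFN-γ staining does, so the share looks high even though the responders are impaired. Stain separate aliquots with tetramer and for peptide-induced IFN-γ, subtract the no-peptide background, and report both counts. Then compare tumor responders with splenic ones for IFN-γ per cell, CD107a degranulation and sensitivity across tenfold peptide dilutions. Expect the tumor cells to be weaker, and let the size of that deficit decide how much priority you give to restoring function.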